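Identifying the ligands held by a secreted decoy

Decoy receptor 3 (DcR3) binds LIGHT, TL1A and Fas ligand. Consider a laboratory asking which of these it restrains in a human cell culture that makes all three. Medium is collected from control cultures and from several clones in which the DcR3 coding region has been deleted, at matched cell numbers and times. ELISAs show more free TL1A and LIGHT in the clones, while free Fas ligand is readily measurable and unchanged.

The usual approach is to disable the decoy and read each ligand's rise as evidence that it was being held. Its flaw appears when an antibody does the disabling, because an antibody may release one ligand while leaving another bound, even at overlapping sites. A flat reading then means little until displacement from preformed complexes has been shown.

Here the gene has been deleted. No DcR3 remains to retain any ligand, so a displacement test is unnecessary and the ordinary comparison is appropriate. Proceed as follows.

1. Confirm that DcR3 protein is present in control medium and absent from the clones, as for any knockout.
2. Verify that each ELISA reports free ligand. Adding excess recombinant DcR3 to the standards should drive the signal toward background. The fraction left free should be about Kd / (Kd + R), with Kd the dissociation constant and R the molar concentration of receptor sites.
3. Subtract blanks and convert readings to concentrations, using only values within the standard curve.
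4. For each ligand, calculate the difference between knockout and control with a confidence interval. Use independent cultures as replicates, and check that the clones agree.
5. Interpret each ligand separately, considering both the direction of the change and its precision.

With these routine checks satisfied, the increases in TL1A and LIGHT support the conclusion that DcR3 normally limits their free levels. They do not give the exact sizes of the bound pools, since concentrations in medium also depend on production and removal.

The Fas ligand result can also be taken at face value. If its interval is narrow, removing DcR3 has little effect on free Fas ligand under these conditions. The decoy may hold little of it, or the extra free ligand may be cleared quickly. The laboratory can report all three comparisons as they stand.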